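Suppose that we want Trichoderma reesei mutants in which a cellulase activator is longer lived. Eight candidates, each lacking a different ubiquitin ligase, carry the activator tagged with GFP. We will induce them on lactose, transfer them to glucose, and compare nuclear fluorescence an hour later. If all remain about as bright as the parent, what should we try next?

More candidates would be premature, since this screen judges survival by a tag tougher than the thing tagged. A marker that persists away from its original owner makes unlike objects look alike. Natural killer cells, for instance, collect the surface protein CD3 from activated T cells that they touch, and a sorter then discards them as T cells.

Here a nucleus containing leftover GFP could pass for one containing activator. A parent that destroys the factor quickly would resemble a mutant that preserves it, and the very strain we wanted would be thrown away.

The factor can be degraded while its GFP goes on shining, apparently confined to the nucleus, so neither steady brightness nor dark cytoplasm establishes survival. Retest the same strains, freezing biomass alongside images at transfer and after 30 and 60 minutes. Extract cold with protease inhibitors, load about 20 µg per lane, and probe a Western blot for GFP, retaining the 27 kDa region. Rank strains by their loss of full-length fusion. For promising ones, block new synthesis with cycloheximide, starting near 50 µM. A stabilizing mutation should make that band fade more slowly than the parent's.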